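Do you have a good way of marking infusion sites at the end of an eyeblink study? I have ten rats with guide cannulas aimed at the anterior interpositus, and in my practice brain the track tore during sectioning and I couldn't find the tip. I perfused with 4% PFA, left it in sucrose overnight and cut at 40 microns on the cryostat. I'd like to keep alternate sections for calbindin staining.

I would infuse a fixable fluorescent dextran (10 kDa, lysine-fixable, about 1 to 2% in saline) 15 to 30 minutes before perfusion, using your usual injector so that it reaches the same depth. About 0.1 to 0.2 microliters marks the tip. Choose a color distinct from your calbindin secondary. If you only have brightfield, make a small lesion under anesthesia with an insulated wire cut to injector length, at about 100 microamps for 10 seconds, though this sacrifices staining at the site.

The tearing most likely came from incomplete cryoprotection, since overnight is rarely enough for a rat brain. Leave it in 30% sucrose until it sinks, usually two to four days. Pulling the cannula from soft tissue can also tear it, so postfix the head overnight with the guide in place and the skull opened, then withdraw it straight along its axis. Holes throughout the section suggest freezing damage, while a tear already visible in the block face suggests removal.

Stay at 40 microns, cut at about minus 20 degrees, and keep every section through the deep nuclei. Mount alternate ones directly onto charged slides and float the rest for calbindin. Photograph the fluorescence before any Nissl stain, and the block face as you approach the track, so a torn section cannot cost you the location. Try it on one more practice rat first.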